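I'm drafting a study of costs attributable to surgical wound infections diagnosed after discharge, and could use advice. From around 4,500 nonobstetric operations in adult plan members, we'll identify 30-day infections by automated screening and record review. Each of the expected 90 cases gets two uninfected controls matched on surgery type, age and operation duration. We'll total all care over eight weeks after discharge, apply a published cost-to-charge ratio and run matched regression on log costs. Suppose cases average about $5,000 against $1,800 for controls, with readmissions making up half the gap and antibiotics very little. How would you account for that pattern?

The excess of about $3,200 per case is best explained by the care needed to manage the infection, with the cost concentrated in the minority who return to hospital. Antibiotics contribute little because most wound infections treated outside hospital need only a short course of inexpensive oral drugs.

A readmission brings bed days, imaging, intravenous treatment and sometimes drainage or reoperation. As a rough illustration, one extra admission costing $8,000 for every five cases would supply the $1,600 per case you describe. The other half would plausibly come from emergency and clinic visits, home nursing, dressings and tests. Expect a skewed distribution, with the typical case costing well below $5,000. Your log-cost regression will estimate a ratio of geometric means, so report the arithmetic means too for the dollar burden.

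Cases may have more diabetes or other chronic illness, which your matching only partly captures, and that could inflate the gap somewhat. To explain it, though, background illness would have to nearly triple eight-week costs among people of similar age having similar operations. The controls' $1,800 already includes routine recovery and their own chronic care. Even if cases would have cost a quarter more without infection, that removes only $450 and leaves about $2,750. The interpretation holds: these infections add substantial cost, mainly through readmission and hands-on wound care.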